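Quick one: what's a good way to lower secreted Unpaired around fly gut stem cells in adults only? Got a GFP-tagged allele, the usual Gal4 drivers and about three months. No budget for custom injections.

I'd trap the tagged Unpaired with an existing UAS-Morphotrap line, a membrane-bound GFP nanobody, and restrict it to adults with tub-Gal80ts. Both are available from Bloomington or other fly labs, so you only need crosses. Drive it in enterocytes with Myo1A-Gal4 (NP1), whose large surface makes a good sink. Avoid trapping on the stem cells themselves, which could concentrate ligand beside its receptor.

Raise the flies at 18 °C, let adults mature for three to five days, then shift to 29 °C for about a week. The tagged allele must be the only source of that ligand. The upd genes are on the X, so hemizygous males save you crosses, although homozygous females give a better proliferation readout. Choose a basolaterally targeted trap if you can get one, since the stem cells sit basally.

Confirm that GFP collects on enterocytes, then count phospho-histone H3 positive cells in 15 to 20 guts per group. Use Socs36E qPCR for pathway activity, because the usual STAT reporter is GFP and would muddle your imaging. Resting guts divide little, so include an overnight Ecc15 feed or two days on 3% DSS. Run no-trap siblings and trap flies with untagged Unpaired through the same temperature shift.

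The main catch is redundancy. Upd3 dominates after damage and comes largely from enterocytes, while Upd1 comes mainly from progenitors, and the trap only catches the one you've tagged.

If you just need less ligand, RNAi in the producing cells is simpler and more likely to work: use Myo1A-Gal4 for upd3 or esg-Gal4 for upd1, each with Gal80ts and two independent hairpins. I'd order those now and run them in parallel, since they take one cross with a ready-made temperature-sensitive driver stock. Build the trap stocks at 25 °C and keep only the final cross at 18 °C, where a generation takes nearly three weeks.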